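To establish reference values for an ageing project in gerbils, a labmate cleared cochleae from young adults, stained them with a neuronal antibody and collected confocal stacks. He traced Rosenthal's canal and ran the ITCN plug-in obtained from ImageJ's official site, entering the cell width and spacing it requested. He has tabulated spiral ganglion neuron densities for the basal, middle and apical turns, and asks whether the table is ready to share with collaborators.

He entered a width and a spacing but no detection threshold, which fits the source of his plug-in. That build is reportedly fixed at 0.0, where faint peaks probably pass as neurons. In guinea pig material, expect counts around 60% too high. His reference values may therefore be inflated, and older animals counted another way could appear to have lost cells.

Before sharing the table, he should install the UC Santa Barbara build, set its threshold to 0.1 and reanalyse the same outlines. Someone blind to the output should then count a subset of those areas by hand in every turn. Dividing the manual total by the automated total for each turn gives the factor by which to multiply that turn's densities.

He should not simply borrow the 0.63 multiplier used to rescue counts made at 0.0. It is a thinly supported whole-cochlea average for guinea pigs, whereas he has another species, another stain and a regional question. The finished table should state the software source, threshold and factors used.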